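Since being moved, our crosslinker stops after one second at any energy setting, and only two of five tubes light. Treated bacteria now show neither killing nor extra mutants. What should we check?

I suspect the move loosened or damaged something in both the UV sensor circuit and the lamp fittings. Dead tubes alone should make an energy-mode run longer, because the unit waits until the sensor has accumulated the set dose. Stopping after one second suggests a false reading or a fault cutoff, and your bacteria are probably getting almost no UV, which explains both results.

The quickest test is a 60 second run in time mode. If it completes, suspect the sensor, its cable or the energy setting. Check the units, since many displays count in hundreds of µJ/cm², so 1200 means 120 mJ/cm². If time mode also stops, suspect the door interlock, power supply or controller. Level the unit, check that the door latches squarely, and try a wall socket of the correct voltage. Don't bypass the interlock.

With the unit unplugged, check that the sensor is clean, undamaged and, if removable, firmly connected. Reseat all five tubes and any starters, then swap a dark tube with a working one. If the fault follows the tube, replace the whole set with matching 254 nm tubes. If it stays with the position, the starter, socket or ballast is responsible. Three tubes can also go dark together if they share a ballast. Treat any broken tube as a mercury spill, and leave internal wiring and sensor calibration to a service engineer.

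Until it is repaired, you can use time mode if that works, or a shielded germicidal lamp at a fixed distance. Measure the output at the sample position with a UVC meter and keep dishes in one marked spot, as two tubes will give uneven coverage.

Before resuming, repeat a short kill curve with lids off, because plastic blocks UVC. For a quick check, spread a lawn, cover half with foil and expose it for a minute. The uncovered half should be nearly clear the next day. Repeat any experiments done since the move.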